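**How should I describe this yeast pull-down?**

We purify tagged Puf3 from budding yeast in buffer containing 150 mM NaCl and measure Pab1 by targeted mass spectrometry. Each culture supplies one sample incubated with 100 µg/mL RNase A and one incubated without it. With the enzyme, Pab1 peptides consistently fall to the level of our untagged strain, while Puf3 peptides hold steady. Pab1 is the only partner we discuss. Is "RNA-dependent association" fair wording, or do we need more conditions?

**Accepted answer**

Your wording is fair, and the conditions you have are sufficient.

Extra digests matter when a partner refuses to leave. Dense packing can protect the RNA in a particle at 150 mM NaCl, so apparent resistance should be retested at 450 and 600 mM, with and without enzyme at both. Lingering poly(A)-binding protein would also merit RNase I, because RNase A does little to the tail.

Your Pab1 falls to background in the starting buffer, so neither concern applies. A cut in the transcript anywhere between the Puf3 site and the tail can separate the proteins, even if Pab1 remains on intact poly(A).

For each culture, express Pab1 intensity relative to Puf3, then report the digested ratio as a fraction of the undigested ratio. Display the untagged strain so that readers can see the background, and give the salt, enzyme dose and incubation conditions in the legend. You can then write, "Pab1 co-purifies with Puf3 in an RNA-dependent manner."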